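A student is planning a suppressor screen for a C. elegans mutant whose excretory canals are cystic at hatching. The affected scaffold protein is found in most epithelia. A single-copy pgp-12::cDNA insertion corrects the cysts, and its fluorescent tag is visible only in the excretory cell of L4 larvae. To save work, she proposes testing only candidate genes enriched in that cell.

**1. Do her data justify narrowing the candidates?**

They do not yet, because the shortlist assumes cell autonomy. The cysts arise before hatching, when pgp-12 and glt-3 reporters are also expressed outside the excretory cell. Her rescue is compatible with autonomy, but neither L4 images nor single-copy insertion rules out another source.

**2. What should she do first?**

She should image her insertion in whole embryos throughout canal formation, since the extra expression is known only qualitatively and may differ between constructs. If it is broader, she should rescue with the cleaner T28H11.8 driver, the 785 bp preceding the start codon. Success supports her shortlist. Failure is inconclusive, because expression from the threefold stage may miss lumen initiation.

**3. How could she show that the cell requires the scaffold?**

She could insert ZF1 at the endogenous locus, supply ZIF-1 from that driver, verify selective loss, and score cysts. Both driver-only and tag-only animals should develop normally. The latter matter because the embryo's own ZIF-1 destroys tagged protein in early somatic cells. An early requirement calls for the zif-1(gk117) background.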